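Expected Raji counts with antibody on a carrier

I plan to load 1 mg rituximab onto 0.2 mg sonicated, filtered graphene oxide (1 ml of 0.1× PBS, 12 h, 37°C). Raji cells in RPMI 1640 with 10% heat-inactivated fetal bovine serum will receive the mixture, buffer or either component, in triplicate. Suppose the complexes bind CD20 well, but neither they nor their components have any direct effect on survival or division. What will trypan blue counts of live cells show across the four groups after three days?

Let's start with what could kill a coated Raji cell if binding itself does nothing. Rituximab can recruit effector cells or complement, and we have no effector cells in the well.

That leaves complement surviving in the serum. Raji cells are sensitive to rituximab with active human complement, and clustering antibody on a sheet could help it engage C1q. To lower our counts, though, we'd need a working cascade all the way to membrane pores. Fetal bovine serum starts out low in complement, standard treatment at 56°C for 30 minutes disables essential components, and we then dilute it tenfold. Any remaining activity should be far too small to matter.

We should also consider the counting. Sheets carrying many antibodies could bridge cells into clumps, making us undercount the complex group, and dark flakes could be mistaken for stained cells. A false difference would require a sizeable share of cells to be hidden in aggregates. With small, sonicated and filtered sheets, gentle thorough resuspension should keep that error modest, and we would see persistent clumps in the chamber. Flakes matter little when we count bright, intact cells.

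So we expect essentially the same live-cell counts with buffer, graphene oxide, rituximab and the complexes. All four should grow well above the seeding number, by roughly two to three doublings if the medium doesn't become limiting, with similarly high viability. Good CD20 binding alone won't lower the count in this culture.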